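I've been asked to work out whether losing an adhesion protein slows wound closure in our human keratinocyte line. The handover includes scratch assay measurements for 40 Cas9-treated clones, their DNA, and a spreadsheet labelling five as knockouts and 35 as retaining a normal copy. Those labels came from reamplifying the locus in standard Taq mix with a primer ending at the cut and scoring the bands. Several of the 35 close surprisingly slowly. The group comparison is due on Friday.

My comparison depends on what those bands mean. With 1.5 mM MgCl₂, Taq can prime across a small indel, so my reference group may contain knockouts that would shrink any real difference.

I need to redo the labels first. I'll take parental DNA and sequenced mutants, including a one-base indel, and vary both annealing temperature and magnesium. The gradient will include Tm +4 °C in ordinary mix. Extra heat can do the job at 16–30 cycles, but it hasn't worked for every lab, so I must see it work here.

For magnesium, I'll cover 0.75–1.5 mM at fixed dNTPs and template, sampling closely around 0.8–1.0 mM. That small range can keep indels blank even after 40–45 cycles. I want the lowest level that amplifies parental DNA three times out of three without mutant bands. Mixing templates will tell me whether I reach the roughly 1% wild-type sensitivity that is possible.

Then I'll retype everything, sequence clones that give only the outer product, and set aside in-frame alleles before comparing closure rates.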